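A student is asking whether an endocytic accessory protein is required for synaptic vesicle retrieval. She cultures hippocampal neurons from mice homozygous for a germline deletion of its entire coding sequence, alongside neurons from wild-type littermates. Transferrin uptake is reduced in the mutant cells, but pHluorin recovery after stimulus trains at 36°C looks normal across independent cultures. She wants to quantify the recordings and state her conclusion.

Write the retrieval rate as R(p), where p is the fraction of the protein remaining. Asking whether the protein is required means asking about R(0).

Trouble arises when gradual depletion leaves p above zero, because processes differ in how much protein they need. With clathrin, a quarter can sustain retrieval while transferrin uptake largely fails, yet an eighth cannot, even at physiological temperature. Such experiments call for plotting each process against measured residual protein. Labs report mixed results there, so those thresholds need checking in each preparation.

Here, both copies of the whole coding sequence have been absent since conception. There is no decaying pool and no truncated product, so p = 0. The recordings measure R(0) directly, and the ordinary comparison of genotypes is appropriate.

The calculation follows from how the signal forms.

1. Exocytosis exposes pHluorin to the neutral bath and raises fluorescence above its resting value. Subtract the prestimulus baseline to isolate that rise.

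2. The rise depends on reporter expression and the number of vesicles released. Remove this scale by calculating N = (F − baseline)/(peak − baseline).

3. Retrieval and reacidification quench the reporter again. Fit a line to the early decay after stimulation, using the same window for both genotypes. The rate in percent per second is −100 × dN/dt.

4. Boutons within a culture are not independent replicates. Average within each culture, then calculate the mutant-to-control rate ratio and its confidence interval.

5. If that interval excludes a meaningful slowing, conclude that the protein is not required for retrieval under these conditions. Report the transferrin defect as a separate phenotype.

The conclusion allows for compensation by other proteins, and it does not cover ultrafast endocytosis, which these recordings cannot resolve. She needs no depletion series, because there is no remaining protein to remove.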